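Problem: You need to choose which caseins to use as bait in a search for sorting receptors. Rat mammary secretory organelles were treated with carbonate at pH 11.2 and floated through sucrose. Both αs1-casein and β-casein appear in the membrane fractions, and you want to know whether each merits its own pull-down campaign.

Action: Retest before choosing baits. Carbonate leaves luminal protein that can float, even after adding saponin, DTT and 1 M KCl. Open fresh organelles and dissociate their micelles for 30 minutes at 4°C using 0.1% saponin in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT and 0.3% Tween 20. Pellet, wash and refloat. Prioritise whatever persists, probably αs1-casein alone, although retention does not prove a receptor exists. The buffer's advantage is only qualitatively established, so confirm that calnexin floats and protein disulfide isomerase washes out.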